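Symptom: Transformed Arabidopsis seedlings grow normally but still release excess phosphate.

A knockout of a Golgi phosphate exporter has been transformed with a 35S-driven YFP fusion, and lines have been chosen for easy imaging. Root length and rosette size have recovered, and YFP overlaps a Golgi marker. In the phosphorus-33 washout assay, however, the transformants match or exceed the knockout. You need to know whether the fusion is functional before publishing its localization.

Likely cause: High washout can arise by two routes. In the knockout, phosphate is apparently trapped in the Golgi lumen and carried out by secretion. In a strong overexpressor, a minor fraction of the transporter can reach the plasma membrane and probably exports phosphate directly. Growth can be rescued and the Golgi can dominate the image all the while. High efflux in these lines therefore cannot tell you whether the fusion is active.

Main remedy: Repeat the complementation at native expression.

1. Obtain at least two independent lines with the native promoter driving the fusion in the knockout. Quantify transcript relative to wild type, and do not select for brightness.
2. Assay these together with wild type, the knockout and the 35S lines. Label seedlings for about two hours, rinse them cold, and sample release into medium with unlabeled phosphate.
3. Calculate fractional efflux as M / (M + T), where M is medium counts and T is tissue counts. Wild-type efflux in the new lines validates the fusion. Knockout-like efflux despite normal expression points to a real defect.

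Follow-up: Examine the 35S construct for gain of function.

4. Run the same lines with sulfate or nitrate. Normal release argues against generally leaky cells.
5. Counterstain cell outlines and inspect them for weak YFP, holding microscope settings constant between native and 35S lines.
6. Apply 100 micromolar brefeldin A, with a solvent control. Expect the knockout's excess to disappear. Surface-mediated efflux should persist better, although this is unproven and the drug has wider trafficking effects.
7. Express the construct transiently in wild-type leaves beside an empty vector. Any increase occurs where there was no defect to complement.

Interpretation: Phosphate-specific loss with surface YFP suggests an active, partly misplaced protein. This evidence is indirect, some Golgi transporters show no such effect, and no safe level of overexpression has been established.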